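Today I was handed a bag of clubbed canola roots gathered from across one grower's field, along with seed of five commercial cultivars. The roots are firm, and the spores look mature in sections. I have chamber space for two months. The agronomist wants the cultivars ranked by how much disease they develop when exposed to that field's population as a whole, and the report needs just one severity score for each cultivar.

Do I need to purify anything first? These galls probably hold several genotypes. That would matter if I had to name the races present or link a genotype to a reaction, since a mixture's apparent race may match none of its members. I would then raise several isolates, each from one intact, washed host cell, and verify their purity. Such isolates are usually nearly pure and take far more readily than single spores.

But the request concerns the whole population. The mixture is what I am supposed to test, and purifying it would discard genotypes the crop will meet. Ordinary pooled inoculum is right.

I will take similar amounts of gall from each sampling point, blend them in water, filter, and count the spores. Every cultivar gets the same dose in randomized, replicated pots, alongside a susceptible check and water controls. After five to six weeks I will grade roots from 0 to 3 and calculate severity as 100 × mean grade ÷ 3. I will report the ranking for this sampled population, without assigning races.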